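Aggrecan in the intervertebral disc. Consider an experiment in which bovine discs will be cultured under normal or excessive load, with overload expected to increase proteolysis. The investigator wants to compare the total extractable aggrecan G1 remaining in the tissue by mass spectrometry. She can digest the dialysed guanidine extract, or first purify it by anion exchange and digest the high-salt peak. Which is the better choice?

A purification that selects for glycosaminoglycans under-recovers fragments that lack them, unless they bind by another route. A treatment that increases cleavage can therefore seem to reduce the amount of protein.

In aneurysmal human aorta, aggrecan and versican G1 signals are lower in the high-salt peak than in the extract, despite proteoglycan enrichment. Separation of the cleaved fragment is established for versican and probable for aggrecan. These limited findings make a net loss in bovine disc a possibility to guard against.

Withhold an aliquot from the column, deglycosylate it, and incubate it with trypsin at 1:10 enzyme to protein overnight at 37 °C. Tabulate G1 separately, as a value for all of aggrecan can disguise its behaviour.

To find out whether the purified material would serve, run a G1 immunoblot on two or three discs per condition, loading equal protein from deglycosylated extract, flow-through, and early and late peaks. Unless G1 is mostly in large species that the late peak enriches under both loads, choose the unfractionated extract.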